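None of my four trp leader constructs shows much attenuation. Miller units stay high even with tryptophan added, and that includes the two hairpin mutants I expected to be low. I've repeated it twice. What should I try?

My best bet is that the cells never experience two different tryptophan levels, or that you lack a true readthrough reference. Attenuated leaders on multicopy plasmids can still give high Miller units, and simply omitting tryptophan barely relieves attenuation in a prototroph.

Run wild type beside a terminator deletion and promoterless vector in a lacZ deletion host, ideally lacking trpR. If the deletion reads several times higher, termination works. Then compare excess tryptophan with real starvation, using an auxotroph or indoleacrylic acid in minimal medium.

If the empty vector is high, change host or backbone. If the deletion matches wild type, check that your shared fragment includes the complete terminator and U tract, then try single copy.

Dilute samples that yellow within a couple of minutes, since saturation hides differences.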